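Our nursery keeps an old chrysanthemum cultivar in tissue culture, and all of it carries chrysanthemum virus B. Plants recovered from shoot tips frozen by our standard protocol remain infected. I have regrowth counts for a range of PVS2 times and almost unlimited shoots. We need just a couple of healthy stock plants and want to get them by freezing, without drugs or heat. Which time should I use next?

Try a time far beyond your regrowth peak, where only about 3–5% of frozen tips still become shoots. Your virus is related to Potato virus S, which tends to persist through short, optimal and moderately long exposures, probably because infected cells near the meristem survive. This advice comes from limited experience in potato, so it needs checking in chrysanthemum.

Keep your preculture and recovery conditions, and extend PVS2 in 15-minute steps until organized shoots nearly disappear. The potato starting point is 135 minutes at 22°C, but your cultivar may collapse much earlier or later. Freeze every group, as soaking alone is unlikely to clean anything. Leave tips that merely stay green out of the regrowth count.

At the chosen time, treat more than ln(0.05)/ln(1−y) tips, with y being the share that regrow times the share of those that are clean. Guessing y = 0.015 gives about 200 for a 95% chance of at least one clean plant, so double that for a couple. Screen by RT-qPCR at three months, and confirm after another three in the greenhouse.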